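Scanning X-ray scattering is meant to map tissue components by their regular spacings. I've been reading that in muscle embedded in Technovit 9100, it can find the filaments yet miss collagen altogether. The evidence is thin and the mechanism unknown. Still, I take the point that an apparent detection failure can originate in sample preparation.

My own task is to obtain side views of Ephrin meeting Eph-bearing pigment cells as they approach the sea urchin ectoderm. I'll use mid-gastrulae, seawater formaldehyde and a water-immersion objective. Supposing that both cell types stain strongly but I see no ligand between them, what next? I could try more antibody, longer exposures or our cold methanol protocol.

I'd be trusting an empty space in a processed sample. Chemicals can remove delicate material before it is secured, and then no extra sensitivity helps. My strong cell staining would be the equivalent of those filament peaks, and the blank space the missing collagen, in pattern at least. I might wrongly decide that contact must wait until the cell bodies meet.

Methanol won't help either. Like routine formaldehyde, it leaves convincing ectoderm but loses the basal cytonemes, the fine projections on which most Ephrin signal lies. PEM fixative preserves them. I'll drain off the seawater and fix for 20 minutes, first trying 4% formaldehyde in 100 mM PIPES, 5 mM EGTA and 2 mM MgCl₂, pH 6.8. Then I'll check that the Eph stain still works and that any Ephrin-positive threads contain actin.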